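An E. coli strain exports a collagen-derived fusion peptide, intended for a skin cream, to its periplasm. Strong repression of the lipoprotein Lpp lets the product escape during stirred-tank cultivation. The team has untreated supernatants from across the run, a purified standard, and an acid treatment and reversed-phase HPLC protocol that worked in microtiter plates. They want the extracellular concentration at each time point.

Start from how the signal arises. Lpp tethers the outer membrane to the cell wall, so strongly depleted cells shed vesicles, which probably carry peptide. Thus total peptide = free + enclosed.

If vesicles resist acid and are lost during clarification, HPLC signal represents only free + extracted peptide, which can be almost none of the total. Spiked standard joins the free term, so its recovery says nothing about extraction. Plate success need not transfer either.

Measuring the total therefore requires dissolving membranes. Pellet the cells, skip acid, filtration and ultracentrifugation, and heat the whole supernatant in SDS sample buffer. Run dilutions on a Tricine gel beside purified standards and a preinduction sample. Stain with Coomassie and read the intact band within the linear range. Since 1 µg/µL equals 1 g/L:

Titer (g/L) = µg in band ÷ µL of original supernatant loaded.

Enclosure is an inference from one peptide in one host, so test your own case. Adopt HPLC only if it matches the gel within replicate error on early, middle and late reactor samples.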